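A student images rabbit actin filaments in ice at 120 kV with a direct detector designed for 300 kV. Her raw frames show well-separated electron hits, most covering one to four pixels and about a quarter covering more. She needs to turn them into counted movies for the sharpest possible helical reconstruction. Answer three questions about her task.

What would most people try first? They would place every hit at its intensity-weighted centroid, which suits the small hits.

Why does the brightest pixel do better for hits of five or more pixels? It seems to remain near the entry point, whereas a faint tail, probably backscatter, displaces the centroid.

What is better than either? She should give each of a large hit's N pixels 1/N of a count, damping high-frequency noise, and retain centroids elsewhere. Because support comes from one detector model, she should compare half-map agreement under fixed alignments.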